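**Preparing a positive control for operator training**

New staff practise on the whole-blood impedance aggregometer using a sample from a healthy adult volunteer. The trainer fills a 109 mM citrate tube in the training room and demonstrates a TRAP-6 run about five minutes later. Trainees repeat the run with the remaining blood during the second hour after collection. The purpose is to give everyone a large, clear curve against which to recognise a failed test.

1. Note the draw time, because it determines the diluent.
2. Use plain 154 mM NaCl for the five-minute demonstration. Calcium seems sensible with citrate, but this early its TRAP response runs about 30% low, apparently beneath saline's already complete response.
3. Use 154 mM NaCl with 3 mM CaCl₂ for trainees' runs at 30–120 minutes, because calcium strengthens aggregation in rested blood.
4. Evidence is sparse, so confirm this beforehand by pairing both diluents on several volunteers' blood at five minutes, 30 minutes and the trainees' interval.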